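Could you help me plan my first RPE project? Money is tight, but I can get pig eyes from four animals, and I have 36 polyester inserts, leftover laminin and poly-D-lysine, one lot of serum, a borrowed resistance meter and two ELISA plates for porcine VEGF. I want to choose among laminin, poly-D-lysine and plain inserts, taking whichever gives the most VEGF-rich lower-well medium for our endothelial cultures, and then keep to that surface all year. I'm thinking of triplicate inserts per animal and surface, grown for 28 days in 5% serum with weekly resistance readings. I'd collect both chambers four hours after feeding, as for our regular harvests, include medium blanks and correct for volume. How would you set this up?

Your design suits your question because it measures the very medium you will use. Secreted VEGF can enter the upper chamber, leak across an incomplete monolayer, stick to the coating or plastic, or be taken up again by cells. Those routes could mislead a study of secretion per cell, but they will also operate during your regular harvests, so whatever remains in the lower well at four hours is the right basis for choosing. The same applies if one surface wins simply by supporting more cells.

Leakage is also something you should be able to recognize, since you will have resistance readings and both chambers to compare. Any signal from serum is covered by your blanks and single lot, while volume correction stops the smaller upper chamber from looking more productive merely because it is less diluted. By day 28 the cells will have laid down their own matrix, so I would not be surprised if the surfaces ended up similar. Four animals may not resolve a small difference, but missing a small difference would cost you little.

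The assay also fits your supplies. Both chambers from 36 inserts give 72 samples, or 144 wells in duplicate. Each plate can hold all the samples from two animals in 72 wells, leaving 16 for standards and eight for blanks, so differences between plates will not be confused with differences between surfaces.

Go ahead as you proposed, with three inserts per surface from each animal, 28 days in 5% serum and your usual four-hour collection. Average each triplicate and compare blank-corrected lower-well concentrations within each animal, treating the four pigs as your replicates. Keep the surface that comes out consistently highest, and if none does, use plain inserts for the year and save the cost of coating.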